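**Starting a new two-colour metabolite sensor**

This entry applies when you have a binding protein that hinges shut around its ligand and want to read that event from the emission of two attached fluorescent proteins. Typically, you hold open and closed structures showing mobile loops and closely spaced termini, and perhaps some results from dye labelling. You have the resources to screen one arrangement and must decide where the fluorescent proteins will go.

1. Fuse the fluorescent proteins to the termini first, unless function requires free ends. Even adjacent termini can report binding, probably through fluorophore rotation.
2. Resist choosing loops by displacement or dye tolerance, because two bulky insertions can impair folding or closure.
3. Screen all pairings of native and circularly permuted donors and acceptors, since productive orientations are hard to predict.
4. Keep clones whose two emission peaks change oppositely and reproducibly with ligand, as this indicates FRET.
5. If none responds, try exposed loops away from the pocket, because the preference for termini rests on limited evidence.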